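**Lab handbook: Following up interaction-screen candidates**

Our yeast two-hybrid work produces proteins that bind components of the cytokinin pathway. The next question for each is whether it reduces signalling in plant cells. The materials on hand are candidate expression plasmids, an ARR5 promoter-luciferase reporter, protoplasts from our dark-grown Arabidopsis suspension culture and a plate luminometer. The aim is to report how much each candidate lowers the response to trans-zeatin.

Steps 2 and 4 matter most, because they determine whether there is enough response to inhibit.

1. Run a pilot at about 25 °C. Compare starts at six to eight hours and 0.5–2 µg ARR2 plasmid, maximising the hormone-specific signal relative to scatter. The timings below come from one culture, so recheck them for other cells or promoters.
2. Include the B-type regulator ARR2. Transfect about 200,000 protoplasts with 3 µg reporter, 1 µg ARR2 and 1–2 µg candidate, equalising total DNA. Endogenous B-type regulators appear limiting, and without ARR2 the hormone may add under a tenth to the integrated light.
3. Prepare four to six transfections per condition. Include reporter alone, ARR2 without candidate and candidates without ARR2 to separate their effects. ARR2 plus ARR22 is the inhibited control, and ARR2 plus non-phosphorylatable ARR22 is its inactive counterpart.
4. Start reading at hour six. Split each transfection between two wells, add D-luciferin to 200 µM and read every five minutes. Do not rest the cells overnight, because basal light rises and masks most induction, presumably through accumulated luciferase. Do not rely on luciferin equilibration to repair this.
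5. At hour seven, add trans-zeatin to 1 µM or mock, and read until hour seventeen. Reporter alone should peak weakly about an hour after treatment. ARR2 should give a much larger rise, which wild-type ARR22 blocks.
6. Take the pretreatment area under the curve (AUC) as basal activity. After treatment, calculate S = AUC(zeatin) − AUC(mock), then inhibition = 1 − S(ARR2 plus candidate)/S(ARR2). Ratios of total light understate effects.
7. Confirm protein expression so that negatives are meaningful, and normalise to co-transfected GFP if transfection varies.
8. Titrate ARR22 to check that partial inhibition is detectable. The evidence mainly concerns strong inhibitors, and excess ARR2 might hide weak ones.
9. Test hits against constitutively active ARR2 D80E, which should escape inhibitors of the upstream phosphorelay.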